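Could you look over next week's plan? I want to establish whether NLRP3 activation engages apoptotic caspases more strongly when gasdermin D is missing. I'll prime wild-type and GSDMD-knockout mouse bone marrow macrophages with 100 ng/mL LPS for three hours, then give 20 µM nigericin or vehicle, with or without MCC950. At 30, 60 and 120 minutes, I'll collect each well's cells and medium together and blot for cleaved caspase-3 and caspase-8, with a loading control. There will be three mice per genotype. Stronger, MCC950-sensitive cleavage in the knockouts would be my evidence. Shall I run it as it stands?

The first thing to consider is that your two genotypes will be doing very different things to their wells. Wild-type macrophages should lyse quickly after nigericin and spill their proteins, while the knockouts stay intact longer. A blot of cells alone could therefore make the knockouts look stronger simply because they retained their caspases. You are pooling cells and medium, which recovers both the released fragments and the released loading control, so that concern largely falls away.

Early lysis also leaves wild-type cells less time to process caspase-8 and caspase-3. But that is part of how gasdermin D would limit apoptotic signalling, so it belongs to the effect you want to measure. It would only be a problem if you claimed that gasdermin D inhibits those caspases directly.

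Could the cells trigger apoptosis in their neighbours? Primed macrophages secrete TNF, which can engage caspase-8, but priming also induces survival proteins, and your vehicle wells will reveal that background. Nigericin could likewise stress the longer-lived knockouts through ion disturbance alone. MCC950 leaves that ionophore activity intact while blocking NLRP3, so cleavage that disappears with the drug can reasonably be assigned to the inflammasome.

That leaves timing. The knockouts may eventually undergo secondary lysis, but pooled collection covers that too, and sampling from 30 to 120 minutes should catch the rise in cleavage. Three mice per genotype is reasonable for the large difference I would expect, with each mouse serving as one replicate.

I'm fairly confident that this design can support the conclusion you have in mind. Yes, run it as it stands.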